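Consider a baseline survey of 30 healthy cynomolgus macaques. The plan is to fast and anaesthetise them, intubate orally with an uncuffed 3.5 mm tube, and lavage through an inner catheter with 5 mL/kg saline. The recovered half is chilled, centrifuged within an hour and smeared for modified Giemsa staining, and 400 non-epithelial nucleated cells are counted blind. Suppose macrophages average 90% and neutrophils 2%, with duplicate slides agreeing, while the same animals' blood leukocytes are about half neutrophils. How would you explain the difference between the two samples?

Before attributing the gap to biology, I would ask what else differs between the samples. Lavage cells sit in protein-poor saline and are spun and smeared, whereas blood cells stay in plasma. Duplicate slides share that handling, so their agreement would not expose selective loss. However, turning 50% neutrophils into 2% would require roughly fiftyfold preferential depletion. An hour in the cold is very unlikely to do that, and adhesion to plastic tends to remove macrophages, which would raise the neutrophil share. Recovering half the fluid is ordinary and offers no comparable selection.

The procedure could also affect the two compartments unequally. Handling stress can raise circulating neutrophils, but half is unremarkable for a macaque, and even halving that figure leaves a large gap. Oral material passing the uncuffed tube, or blood from minor trauma, would tend to add neutrophils to the lavage, so your 2% suggests little of either. Recruitment provoked by the lavage itself takes hours and comes too late to affect this sample.

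The difference is therefore the normal one between airspace and blood. Lavage collects cells from the epithelial surface, where long-lived resident alveolar macrophages dominate. Neutrophils are plentiful in blood, including the pulmonary capillaries, but few cross into the alveoli without an inflammatory signal. Your 90% macrophages and 2% neutrophils are a credible baseline for healthy, uninflamed lungs, and there is no reason for them to mirror the blood differential.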